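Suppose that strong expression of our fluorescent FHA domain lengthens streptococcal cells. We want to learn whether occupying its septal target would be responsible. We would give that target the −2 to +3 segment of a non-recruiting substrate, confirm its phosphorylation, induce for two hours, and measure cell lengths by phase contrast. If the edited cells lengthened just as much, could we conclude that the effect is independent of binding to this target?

Your inference rests on a small local edit having broken an association between two much larger molecules. A recognition motif need not carry the whole association. Other surfaces probably contribute in some cases, and in others a partner may win because its sites are numerous, exposed or long-lived.

With this kind of swap, expect the septal target to go on recruiting the domain at a reduced level. Under strong expression, the remaining occupancy might be enough to lengthen the cells. You could then dismiss the correct explanation using a mutant that still binds.

An FHA domain's partner in a living cell is not specified solely by the phosphopeptide, and replacing that peptide may not release it. Image recruitment in the edited strain before interpreting any lengths. Include a threonine-to-alanine strain as the reference for lost localization, and measure it uninduced in your medium, since it may have shape defects of its own. To weaken binding while keeping the phosphate, model the domain on the entire target and on the non-recruiting substrate, and choose a contact found only with the target. Mutate it in the target, in the domain and in both. Check that phosphorylation and domain abundance hold steady, and that no aggregates form. Compare domains with other preferences as well, since recruitment of all of them would point to site availability. Then ask whether lengthening declines as measured recruitment declines across these strains.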